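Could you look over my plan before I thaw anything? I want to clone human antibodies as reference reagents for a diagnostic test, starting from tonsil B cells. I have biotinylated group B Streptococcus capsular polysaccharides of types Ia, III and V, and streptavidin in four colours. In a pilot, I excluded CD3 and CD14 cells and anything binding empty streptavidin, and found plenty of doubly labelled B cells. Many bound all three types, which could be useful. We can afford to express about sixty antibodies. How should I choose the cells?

Hold off on cloning those broad binders. All three capsules end in α2,3-linked sialic acid, which can attach to some B cells apparently through Siglec receptors, whatever antibody they make. Your exclusions leave these cells in, because they are real B cells binding the sugar itself, and they take up both colours for the same reason. You could spend much of your budget on irrelevant antibodies. The change that matters most is to block Siglec-9 first.

1. Give each type its own colour pair. Four colours make six pairs, so you have spares for measuring background.
2. Build each colour separately, adding streptavidin gradually until there are four moles of polysaccharide per mole of streptavidin. Quench with 28 µM biotin, and spin out aggregates at 2,500 × g for five minutes.
3. Treat the cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA, stain surface markers for 20 minutes on ice, and wash again.
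4. **Add unlabelled anti-Siglec-9 at 10 µg/mL.** The timing is unsettled, so begin with 15–20 minutes on ice and leave it in.
5. Set aside a no-multimer control. Stain the rest for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
6. **Sort cells that carry both assigned colours and neither of the others.**

Evidence for this block is limited, so run an unblocked aliquot too. Blocking should thin out the broad binders and spare the single-type cells. Record any surviving broad binders separately, since they may be truly cross-reactive.

Before the real sort, confirm that antiserum-coated beads capture only their own probe. Also pre-incubate cells for 30 minutes with 100 µg/mL unmodified polysaccharide, which should reduce only the matching population. Include a mismatched type, because free capsule can compete for Siglecs too.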